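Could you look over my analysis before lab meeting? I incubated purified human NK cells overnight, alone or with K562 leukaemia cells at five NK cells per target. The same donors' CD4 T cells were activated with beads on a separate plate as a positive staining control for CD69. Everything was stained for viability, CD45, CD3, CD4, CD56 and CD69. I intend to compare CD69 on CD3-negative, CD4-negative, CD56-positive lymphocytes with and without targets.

Your planned gate is suitable. It becomes unreliable when NK cells are cultured in contact with activated T cells, because they can then take on CD3 and appear CD4-dim. Such experiments call for dyeing the NK cells beforehand and following the dye. Your T cells stayed on their own plate, and K562 cells have no surface CD3 to pass on, so you can use the files you have.

Start with live singlets. Use CD45 and scatter to separate lymphocytes from the larger K562 cells, leaving room for NK cells that have enlarged. Then select CD3-negative, CD4-negative, CD56-positive events, making sure the gate includes CD56-dim cells in both conditions.

Use the T cell sample to confirm that the CD3, CD4 and CD69 antibodies worked. Set one CD69 threshold against your negative control and apply it to both sets of NK wells. For each donor, subtract the percentage positive without targets from the percentage with targets, and present those paired differences at the meeting.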